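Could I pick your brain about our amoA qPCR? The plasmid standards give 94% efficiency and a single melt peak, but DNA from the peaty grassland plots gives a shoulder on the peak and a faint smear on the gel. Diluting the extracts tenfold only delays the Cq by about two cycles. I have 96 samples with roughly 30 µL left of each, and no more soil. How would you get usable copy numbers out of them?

I'd dilute further, add BSA and tighten the reaction, which should rescue most samples. At 94% efficiency, tenfold dilution should cost 3.5 cycles, so two suggests humic inhibition. The smear suggests off-target products too, which inflate SYBR counts.

Optimise on a pool made from 1 µL each of a dozen extracts, including the darkest:

- Run 1:10, 1:20, 1:50 and 1:100 with 0.4 µg/µL BSA, with and without a known plasmid spike well above the native level. Choose the lowest dilution where the spike comes within half a cycle of its clean control.
- Try an annealing gradient and about 0.2 µM primers. If the shoulder melts below your product, read fluorescence just above the shoulder's melting temperature.
- Check the gel again. A shoulder with one clean band can simply be natural amoA diversity, which sequencing would confirm.

Then dilute 5 µL of each extract and run triplicates plus one spiked well, with standards in the same mix. Freeze the rest.

If dilution pushes samples below quantification, try an inhibitor-tolerant master mix, then an inhibitor removal column on 10 µL, measuring recovery with a spike. Digital PCR is a good fallback for inhibition, though it still needs specific amplification. Report any remaining smeary samples as upper limits, since bacterial amoA can be very scarce in acid peat.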